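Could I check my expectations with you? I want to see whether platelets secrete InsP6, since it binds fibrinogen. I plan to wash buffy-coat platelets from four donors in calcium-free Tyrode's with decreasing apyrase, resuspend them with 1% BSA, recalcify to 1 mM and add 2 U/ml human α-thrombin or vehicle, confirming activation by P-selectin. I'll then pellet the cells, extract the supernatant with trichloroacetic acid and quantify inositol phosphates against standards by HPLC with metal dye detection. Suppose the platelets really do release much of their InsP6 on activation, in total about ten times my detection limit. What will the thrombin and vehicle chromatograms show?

Metal dye detection only sees InsP6 that stays dissolved through both the cell spin and the acid precipitation, so I'd follow the molecule through those steps. It is highly charged and binds calcium and positively charged protein surfaces. Thrombin makes platelets release their own fibrinogen, activates the integrin that holds it and converts it to fibrin. You are therefore creating a binding surface for InsP6 just as it is secreted, and then spinning that surface out.

Whatever stays in the supernatant meets 1% BSA, roughly 150 µM and a large excess over the InsP6. Albumin is strongly positive in acid and can carry InsP6 into the precipitate. Trichloroacetate will compete for those sites, so I can't put a figure on this loss. Still, your margin is only tenfold, and recovering 30% at each step would put you below detection.

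So I'd expect no InsP6 peak with vehicle and a much diminished, quite possibly undetectable, peak with thrombin. The traces could look alike despite real secretion and excellent P-selectin staining.

Before using donor samples, spike the expected amount of InsP6 into your BSA buffer, and separately into platelets before activation, to measure each loss. Omit BSA from the final suspension if you can. I'd also wash the activated pellet with EDTA and high salt and analyse that wash for surface-bound InsP6, checking LDH to exclude lysis.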